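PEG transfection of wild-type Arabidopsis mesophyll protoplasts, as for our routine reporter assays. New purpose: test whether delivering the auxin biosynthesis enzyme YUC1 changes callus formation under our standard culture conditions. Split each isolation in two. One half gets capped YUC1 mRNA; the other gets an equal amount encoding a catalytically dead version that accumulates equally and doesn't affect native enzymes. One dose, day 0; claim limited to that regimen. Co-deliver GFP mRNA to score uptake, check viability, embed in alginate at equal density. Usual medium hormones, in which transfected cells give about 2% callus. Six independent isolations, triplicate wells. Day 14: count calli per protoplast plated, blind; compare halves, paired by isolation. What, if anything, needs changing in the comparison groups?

The comparison has to separate the effect of YUC1 activity from the effects of delivering it. PEG exposure, RNA load and the burden of making an extra protein could each alter callus formation, but both halves experience all three. An inactive enzyme could be a misleading control if it were unstable or interfered with native enzymes, but this one accumulates equally and leaves them unaffected. An untransfected or GFP-only group would therefore mainly measure the cost of the procedure, which is not the question.

The biology could make the effect small. The mRNA is likely to decay well before day 14, and hormones in the medium may mask any extra auxin. Either would undermine a general claim that YUC1 cannot influence callus formation. Here, however, the claim concerns one dose under standard conditions, so both are part of the treatment being tested. Likewise, auxin may reach untransfected neighbours within a well, but that is a legitimate contribution to an outcome measured across the culture.

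The remaining concern is whether the counts can be compared fairly. GFP and viability checks should expose unequal delivery or early damage, while equal embedding density controls the starting influence of neighbouring cells. Counting per protoplast plated keeps any later effect on survival within the result. The 2% baseline already applies to transfected cells and gives about twenty calli per thousand plated, leaving room for a change in either direction. Isolations may differ considerably in competence, but pairing addresses this, with the six isolations serving as the replicates. Blind counting protects against biased calls on borderline colonies.

None of these concerns reveals a missing group. A consistent difference between halves would be attributable to delivering catalytically active YUC1 under this regimen. I recommend proceeding with the comparison groups unchanged.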